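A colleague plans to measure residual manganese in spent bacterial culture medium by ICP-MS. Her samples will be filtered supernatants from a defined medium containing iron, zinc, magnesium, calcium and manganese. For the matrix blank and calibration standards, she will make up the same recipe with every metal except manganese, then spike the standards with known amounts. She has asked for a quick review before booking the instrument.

Match the blank to the samples, iron included, and dilute and acidify both identically. Iron in a manganese-free recipe is a concern when mutants are being scored for growth, since just 1 µM removes the defect of Staphylococcus aureus ΔrsaC in metal-depleted medium. Here, however, nothing grows in the blank and no phenotype is being judged. Its job is to reproduce the samples' background, including any signal or manganese impurity that comes with the iron salt. Dropping iron would only worsen the match. She should prepare it as planned.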